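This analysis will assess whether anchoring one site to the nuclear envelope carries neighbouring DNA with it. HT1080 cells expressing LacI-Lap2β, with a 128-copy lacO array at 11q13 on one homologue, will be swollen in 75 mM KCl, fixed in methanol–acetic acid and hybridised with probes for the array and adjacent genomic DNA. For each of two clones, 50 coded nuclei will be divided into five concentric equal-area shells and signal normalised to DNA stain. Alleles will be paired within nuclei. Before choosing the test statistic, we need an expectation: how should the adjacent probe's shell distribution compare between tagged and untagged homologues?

DNA next to the array is physically continuous with it, and sequences within a few hundred kilobases usually lie well under a micrometre apart in interphase. That is small relative to the nuclear radius, so the adjacent probe should follow the array. The untagged homologue provides a useful contrast because 11q13 is gene-rich and normally lies towards the interior.

The tagged homologue also differs in carrying bacterial repeats, which might conceivably reposition it. To explain the result, however, a small insert would have to override the preference of megabases of surrounding chromatin and draw it to the envelope. Arrays of this kind generally adopt the position of their host locus, whereas Lap2β provides a direct membrane anchor, so tethering is the reasonable interpretation of an outward shift.

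Swelling and flattening will blur that shift, since a locus attached at the top or bottom of a nucleus can project into a central shell. Both alleles share this distortion, which should weaken the contrast without reversing it. We will calculate each allele's signal-weighted mean shell score and apply a Wilcoxon signed-rank test to the 50 within-nucleus differences, separately for each clone.

We expect the adjacent probe on the tagged homologue to be enriched in the outer one or two shells, closely tracking the array, while the untagged copy favours the inner shells. The distributions will overlap, but the shift should be outward in both clones.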